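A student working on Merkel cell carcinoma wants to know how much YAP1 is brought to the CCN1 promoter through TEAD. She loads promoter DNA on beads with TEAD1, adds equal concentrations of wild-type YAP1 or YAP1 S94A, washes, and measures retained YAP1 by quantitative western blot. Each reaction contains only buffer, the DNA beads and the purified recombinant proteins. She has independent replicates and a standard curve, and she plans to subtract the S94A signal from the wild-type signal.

The right calculation follows from what contributes to each band. YAP1 can stay on the beads by binding TEAD1 or by sticking nonspecifically. Call these amounts S and B. The wild-type reaction gives

Y(wild-type) = B + S.

S94A disrupts TEAD binding while leaving nearly all of the protein unchanged, so it provides a well-matched estimate of sticking. Let A stand for any change that the mutant causes by acting through other cellular factors. Then

Y(S94A) = B + A,

and the difference between the bands is S − A. Subtraction recovers S when A is zero.

That condition can fail when the readout is gene expression in living cells. In virus-positive Merkel cell carcinoma, S94A can raise T antigen while wild-type lowers it, possibly because the mutant engages other partners. Using it as the baseline then exaggerates repression, and each construct must be measured against induced GFP.

Here, however, the reactions contain only purified components. There are no other partners, no transcription and no cellular response, so A drops out. The student's subtraction is appropriate, and she can proceed as usual.

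1. She checks that YAP1 inputs and retained TEAD1 match between the paired reactions.
2. She confirms that the bands lie within the linear range and converts them to amounts with the standard curve.
3. She calculates D = Y(wild-type) − Y(S94A) for each independent replicate.
4. She reports the mean D with its confidence interval and a two-sided paired test.

A positive D estimates the recruitment that depends on an intact TEAD-binding surface at these protein concentrations. It describes binding in the tube, which is what she set out to measure, and she needs no GFP cell line to interpret it.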